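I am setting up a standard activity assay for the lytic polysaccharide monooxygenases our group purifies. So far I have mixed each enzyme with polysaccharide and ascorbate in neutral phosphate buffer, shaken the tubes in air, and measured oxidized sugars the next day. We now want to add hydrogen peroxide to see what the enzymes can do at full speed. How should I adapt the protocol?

Recheck the buffer when you add peroxide. Air-driven assays mostly measure slow peroxide generation, which can conceal two effects of phosphate on some LPMOs: roughly tenfold slower copper reduction and earlier inactivation. The evidence is narrow, so test each enzyme.

Run phosphate, MOPS and Bis-Tris at the same pH and temperature, starting with 100 µM ascorbate, 50–100 µM H₂O₂ and about 50 nM enzyme. Replace the overnight sample with a full time course, using an electrode or rapid quenching, and answer three questions.

First, do the initial slopes differ? With abundant substrate they may match, since each reduction supports many cleavages.

Second, does the enzyme stop sooner? If a plateau leaves peroxide unused and fresh enzyme restarts consumption, the cause is inactivation.

Third, does reduction become limiting? Vary ascorbate over 25–800 µM and lower the substrate separately. A growing gap between buffers suggests that it does. Anaerobic stopped-flow fluorescence can measure reduction directly.

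Give initial rate and total turnover as separate results, each labeled with its buffer.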